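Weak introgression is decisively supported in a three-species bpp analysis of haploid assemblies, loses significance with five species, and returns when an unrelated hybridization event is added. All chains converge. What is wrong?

Possibly nothing in the runs themselves. With one sequence per species, support for weak introgression can depend on which species and other events are included. Unmodelled gene flow can distort shared divergence times and population sizes, but the signal's return does not prove it real, since more species could remove it again. Convergence cannot reveal that.

Compare those parameters across the three fits, using identical loci and priors. Then fit all available species, with and without the hybridization, splitting loci into random halves to cut cost. Simulating under the two-event model cannot expose what it omits. Claim introgression only if support persists, including with all species. While verdicts conflict, report it as unresolved, since even the largest model may be wrong.

The cause is uncertain, so inspect the donor's and recipient's theta intervals for poorly estimated population sizes. Also check whether the assemblies are collapsed diploid consensuses, whose artificial haplotypes can bias estimates. If they are, rerun with diploid genotypes and bpp's phase option. More recipient individuals may help. With one sequence per species, treat the direction of introgression cautiously.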